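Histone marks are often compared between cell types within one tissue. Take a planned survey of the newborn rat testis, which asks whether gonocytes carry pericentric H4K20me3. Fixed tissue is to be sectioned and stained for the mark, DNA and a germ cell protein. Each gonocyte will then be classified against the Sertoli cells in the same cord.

Stained neighbours cannot validate a negative cell. In day 11.5 mouse embryos, routinely fixed germ cells appear to lose H4K20me3 that is only reduced, while somatic cells stain normally. Whether rat gonocytes do likewise must be checked.

Remove the embedding medium and post-fix one section for 30 minutes at 37 °C, which preserves the mouse signal. Give its neighbour 10 minutes at room temperature, and stain and image both alike. Examine nuclear spreads as well, because some targets escape extended fixation. Classify the mark as present whenever either preparation reveals it.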